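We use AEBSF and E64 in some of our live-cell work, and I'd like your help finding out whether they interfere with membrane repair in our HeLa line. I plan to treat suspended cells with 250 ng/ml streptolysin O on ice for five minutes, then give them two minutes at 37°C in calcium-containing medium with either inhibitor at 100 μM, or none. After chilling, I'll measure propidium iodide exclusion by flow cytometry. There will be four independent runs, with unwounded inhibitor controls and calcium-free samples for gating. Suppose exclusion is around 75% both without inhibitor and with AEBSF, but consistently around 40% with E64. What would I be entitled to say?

I'll follow the cells from wounding to the final percentage. Streptolysin O binds on ice and forms pores on warming, calcium enters, and cells that reseal exclude propidium iodide. Since the inhibitors arrive after binding, the groups start with the same toxin load. Could E64 make more pores form, or make cells leaky itself? It is a selective cysteine protease inhibitor with no obvious way to enhance the toxin, and the unwounded controls cover direct damage. The calcium-free samples should show that most cells were wounded.

Next, a badly damaged cell could disintegrate and vanish from the count. But to turn 75% into 40% through loss alone, nearly four fifths of the dye-excluding cells would have to disappear selectively with E64. Alternatively, most of the damaged cells would have to vanish from both other groups. Neither is plausible in so short an incubation, and event counts would reveal it.

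Then I ask what kind of repair the number represents. Toxin pores must be shed or internalised, while mechanical tears can also be patched, so the size of the effect could differ between wounds. These responses share calcium entry and lysosomal exocytosis, though, making this a reasonable repair model. That limits how far I would generalise, but does not make the difference spurious. E64 enters cells poorly, so an effect within two minutes would fit an extracellular target, such as released cathepsins, without proving it.

I would say that 100 μM E64 substantially impairs early resealing of streptolysin O wounds in your HeLa line, raising the permeable fraction from about 25% to 60%, while 100 μM AEBSF has no detectable effect under these conditions. That suggests a contribution from cysteine proteases and justifies caution with E64 wherever your cells get wounded. It does not distinguish delayed from permanently failed repair, or clear AEBSF at higher doses or longer exposures.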